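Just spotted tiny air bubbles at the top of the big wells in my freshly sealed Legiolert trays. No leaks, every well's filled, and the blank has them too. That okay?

Yes, that's fine. Small bubbles at the top of the large wells are just a little air or foam trapped during sealing, and they don't affect the result. With every well filled and no leaks, there's nothing to redo.

Incubate the trays as usual, paper side down with humidity, for seven days at your protocol's temperature. When you read them, count any well with brown colour or more turbidity than the blank, and ignore the bubbles, even if they've grown a little with warming.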